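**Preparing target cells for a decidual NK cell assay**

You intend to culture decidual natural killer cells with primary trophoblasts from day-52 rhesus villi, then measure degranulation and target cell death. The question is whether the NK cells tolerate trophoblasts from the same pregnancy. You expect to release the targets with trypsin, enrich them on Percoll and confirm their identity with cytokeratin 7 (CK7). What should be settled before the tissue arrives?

**Likely trouble.** A short digestion, chosen to keep stroma out, gives mixed targets that pass a CK7 check. With rhesus villi at 52–55 days, the first three mild trypsin rounds yield cultures that are only about 40% CK7-positive and vimentin-negative. Roughly half the attached cells express both markers. These could be trophoblasts, but they have not been identified, so you could not say which population the NK cells were responding to.

**Fix.** Keep digesting. Rounds 4–8 exceed 90% CK7-positive, vimentin-negative cells after Percoll and a day in culture. Vimentin-only stroma remains around 1% in both pools.

**Procedure.**

1. Put minced, PBS-washed villi in 0.1% trypsin for 10 min without agitation. This and all later digestions are at 37 °C.
2. Draw off the supernatant and give the tissue 10 min in 0.2% trypsin, again unagitated.
3. Collect that, then do six agitated 30 min rounds in 0.2%, collecting after each.
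4. Combine the fourth through eighth harvests, with serum added to 10%.
5. A suitable cleanup starts with pelleting (1000 rpm, 5 min, 4 °C). Resuspend in medium, pass through four gauze layers and two nylon mesh layers, and pellet again.
6. Separate on a 30%/65% Percoll step gradient (1600 rpm, 20 min). These speeds come without g-forces, so confirm recovery on your centrifuge.
7. Wash the interface cells, count the viable ones and plate on collagen.
8. After 24 h, stain one well for CK7, vimentin and nuclei together.

**If the targets fall short.** Test rounds individually next time and combine the best. Start with earlier rounds only if the late pool is rich in vimentin-only cells or most cells came out early.

**When to proceed.** Add the NK cells once the late pool supplies enough targets and about nine in ten or more show CK7 without vimentin.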